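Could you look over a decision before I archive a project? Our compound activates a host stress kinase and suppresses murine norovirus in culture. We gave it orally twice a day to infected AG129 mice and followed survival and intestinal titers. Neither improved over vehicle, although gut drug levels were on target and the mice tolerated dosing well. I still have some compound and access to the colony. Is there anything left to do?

Run one comparison first. AG129 mice have no type I or II interferon receptors, and your compound could depend on those signals despite targeting a stress kinase.

Prepare marrow macrophages from AG129 and wild-type mice, infect them in parallel, and apply vehicle or a nontoxic drug concentration. Make sure the virus grows well in both. For each strain, compute log10(vehicle titer / treated titer), then test whether those reductions differ.

If only wild-type cells respond, your mouse result may be a false negative, so keep the project open. If both respond, archiving is better justified.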